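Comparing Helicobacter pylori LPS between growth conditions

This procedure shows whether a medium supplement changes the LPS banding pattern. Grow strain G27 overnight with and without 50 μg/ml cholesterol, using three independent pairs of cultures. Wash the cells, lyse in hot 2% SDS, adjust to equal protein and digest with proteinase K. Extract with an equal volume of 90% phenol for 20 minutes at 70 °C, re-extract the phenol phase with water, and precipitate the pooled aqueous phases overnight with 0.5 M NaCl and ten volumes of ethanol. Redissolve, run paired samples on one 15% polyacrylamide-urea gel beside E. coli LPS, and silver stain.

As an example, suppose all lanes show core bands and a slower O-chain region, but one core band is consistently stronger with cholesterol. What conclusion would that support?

If this result turned out to be misleading, I would look first at the extraction, because neither your protein adjustment nor the E. coli standard reports what was recovered. Hot phenol can leave some hydrophobic, short-chain LPS in the phenol phase or interface, and precipitation need not recover every species equally. But a fixed bias would affect both conditions alike. To create your result, recovery of one species would have to depend on cholesterol in all three pairs while its neighbours were spared. Dissolving the membranes in hot SDS, digesting the protein, re-extracting the phenol and precipitating with ten volumes of ethanol leave little room for that. Any chemical damage should likewise be shared by both samples.

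Could the band be something the supplement contributes directly? H. pylori makes cholesteryl glucosides, and periodate-silver staining responds to sugars. However, these small lipids should mostly stay in the phenol or the ethanol supernatant, and any remainder should run near the front. Enough surviving to reinforce a resolved core band that is also present without cholesterol is unlikely.

Finally, equal protein doesn't guarantee equal LPS, and silver staining is not very linear. A loading difference would tend to darken the whole lane, though, so it is a poor explanation for one band repeatedly changing relative to its neighbours on the same gel, provided those aren't saturated.

Your result supports the conclusion that growth with cholesterol reproducibly changes the LPS profile of G27, most likely by increasing the relative abundance of one lipid A-core species, while O-chain is still made in both conditions. The gel doesn't identify the structural difference, which could lie in the core sugars or lipid A, or show whether cholesterol acts directly or through the cells' physiology. Report it as a qualitative shift, and use mass spectrometry if you need to name the modification.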